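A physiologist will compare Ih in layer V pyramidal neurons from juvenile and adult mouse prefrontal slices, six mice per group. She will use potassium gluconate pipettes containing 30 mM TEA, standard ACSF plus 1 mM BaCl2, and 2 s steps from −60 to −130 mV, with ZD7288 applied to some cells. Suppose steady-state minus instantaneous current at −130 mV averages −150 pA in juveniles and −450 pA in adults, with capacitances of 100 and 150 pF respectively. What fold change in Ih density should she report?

Let's follow the neuron through the recording. It first sits in barium, which blocks inward rectifier and some leak potassium channels, and after break-in TEA suppresses more potassium current from inside. We hold it at −60 mV, where most HCN channels are closed, then step to −130 mV, where they open over tens to hundreds of milliseconds. Two seconds brings us close to steady state at either age, and subtracting the instantaneous current removes the remaining leak. Millimolar barium may trim Ih somewhat, but it should do so similarly in both groups.

Meanwhile, the pipette is diluting the cell's cAMP, so we might worry that the channels have changed by the time we measure them. Washout can shift activation negative by roughly 10 mV or more, which would matter greatly near the midpoint. At −130 mV we are near the top of the activation curve, so with similar times after break-in, we would expect little effect on the ratio.

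We should also ask whether the channels feel the voltage we command. With an assumed 15 MΩ of uncompensated series resistance, these Ih amplitudes cost roughly 7 mV in adults and 2 mV in juveniles, out of about 100 mV of driving force. Distal dendrites, where much of Ih resides, are less well clamped, although barium helps by tightening the membrane. Both errors would tend to understate the current in the larger adult cells, so they are unlikely to create the increase, but we should describe this as density measured at the soma.

Now we divide. Juveniles give −150 pA over 100 pF, or −1.5 pA/pF, and adults give −450 pA over 150 pF, or −3.0 pA/pF. She should report a twofold higher Ih density in adults at −130 mV, with ZD7288 block confirming the current's identity. The threefold rise in raw current includes a 1.5-fold increase in membrane area.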